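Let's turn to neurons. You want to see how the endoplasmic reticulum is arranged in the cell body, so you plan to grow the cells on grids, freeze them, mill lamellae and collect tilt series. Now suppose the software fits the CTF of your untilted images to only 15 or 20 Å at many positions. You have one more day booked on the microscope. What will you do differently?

Many of you will say, "Use more electrons." But in amoeba lamellae at 300 kV with an energy filter, you can take an untilted image from about one electron per square ångström to nine, and the fit reaches about as far as before. The confidence score climbs, which makes it easy to believe you have fixed something. Where do the fits actually reach further? In the thinner areas. Take that as your starting expectation for neurons.

So spend the evening before with the data you already have. Fit each motion-corrected image at effective zero tilt, remembering the pretilt, and keep score and resolution apart. Patch-track, reconstruct, and measure the local thickness in IMOD. Then plot resolution against thickness for images with similar dose and defocus.

And don't sacrifice tilts for brightness, because at the same total dose, five- and ten-degree steps align worse on lamellae.

You should see an untidy trend favouring thin areas. When you do, spend your last day on the thinnest regions containing your target, collecting dose-symmetrically in three-degree steps, sixty degrees either side of the pretilt, at about 3.2 electrons per square ångström per image.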